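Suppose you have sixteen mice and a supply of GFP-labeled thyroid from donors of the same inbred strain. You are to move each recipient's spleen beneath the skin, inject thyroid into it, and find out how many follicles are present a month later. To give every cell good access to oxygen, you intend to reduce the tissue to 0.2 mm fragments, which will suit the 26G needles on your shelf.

**1. What should you expect from this preparation?**

Expect the fragments to be gone within the month. Pieces measuring 0.5–0.7 mm, delivered through wider needles, survive with their follicles intact, and blood supply reaches a 0.7 mm graft in about two days. The fine fragments may suffer too much cutting damage, or they may be sheared, left in the needle or flushed from the spleen. Bigger pieces and a bigger bore make sense whichever is true.

**2. How should you carry out the grafting?**

Move the spleen, with its vessels intact, seven days beforehand. Cut the thyroid to 0.7 mm, which is the practical maximum for the spleen's thickness and has no established advantage over 0.5 mm. Take up 1.5 mg per recipient in 75–100 µL of 0.75% hyaluronic acid. Neither this vehicle nor moving the spleen is proven to help survival. Inject through a 20G needle and inspect for bleeding, for which the first adjustment is 0.5 mm pieces through a 23G needle.

Give the grafts four weeks, since follicle numbers drop initially before rising until about week eight. Then cut serial sections, count intact follicles at 50–75 µm intervals and look for necrosis. Dead centers would be a reason to cut smaller. In any thyroidectomized recipients, T3 and T4 should be normal by then, and a drop after splenectomy confirms that the graft made them.

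**3. How can you tell whether this holds at your bench?**

Findings vary between labs, so send equal masses of the 0.2 and 0.7 mm sizes through the same 20G needle. Verify delivery in a few mice on day one and count the remainder at four weeks. Tissue missing at the outset points to delivery or retention. Later loss confined to small fragments points to size, while similarly high counts make fine mincing acceptable with that needle. Unless you see that last outcome, choose 0.7 mm pieces and the 20G needle.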